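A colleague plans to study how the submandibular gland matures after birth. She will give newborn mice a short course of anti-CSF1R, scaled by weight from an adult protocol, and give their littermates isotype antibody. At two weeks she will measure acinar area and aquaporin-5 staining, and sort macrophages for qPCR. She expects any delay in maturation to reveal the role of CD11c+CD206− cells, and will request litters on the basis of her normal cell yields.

The maturation readouts are reasonable, but the interpretation requires CD206+ macrophages to remain, and nothing in the plan establishes that. In the adult gland, brief treatment strongly reduces CD11c+CD206− cells. Findings for CD206+ cells are inconsistent across labs and include marked depletion. Neither outcome can be taken as fact in newborns, so she should prepare to lose both and make the following changes.

First, she should treat three or four pups with the precise neonatal regimen and give as many sex-matched littermates isotype antibody. She should collect them at the planned endpoint. A similar set collected just after dosing would reveal any early loss hidden by repopulation.

Second, she should count both subsets in one gland per pup by flow cytometry with beads, confirming in controls that the adult markers separate them at this age. She needs absolute numbers, because removing macrophages also shrinks the CD45+ total from which percentages are calculated. She should record gland weight too, since treatment could alter growth.

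Third, she should count cells in sections of the remaining gland stained for IBA1 and CD163, a proxy for CD206. This guards against the poor representation of CD206+ cells that has been reported for flow cytometry.

Fourth, she should let those counts determine the claim. Loss of CD206− cells with preserved CD206/CD163+ numbers by both methods supports numerical selectivity, although the remaining cells might not work normally. If both decline, however unevenly, delayed maturation cannot be credited to one.

Finally, she should recalculate the sort. For each subset, pups per replicate equals the required cells times 1.5, divided by yield per treated pup and rounded up. The larger figure governs. Supposing that 5–20% remain will do for a draft budget, though that range is not a measurement.

I recommend approving the pilot litters now and setting the full breeding request from their counts.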